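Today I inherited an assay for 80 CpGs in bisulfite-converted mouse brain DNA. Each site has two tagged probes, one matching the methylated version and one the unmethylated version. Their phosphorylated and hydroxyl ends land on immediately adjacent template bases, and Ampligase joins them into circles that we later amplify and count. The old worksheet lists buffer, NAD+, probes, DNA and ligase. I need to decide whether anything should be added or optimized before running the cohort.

I would think hard about dNTPs if Stoffel fragment had to fill a gap, because excess can reduce insert-containing circles. That calls for trying 5–50 nM overnight near 50 °C and checking by titration, since experience varies between labs.

My probe ends are adjacent, though. Nothing needs copying, and a circle without an insert is the intended product. I will keep the ordinary ligation recipe, with no polymerase or dNTPs. Methylated, unmethylated and no-template controls will tell me whether ligation is specific enough to start the cohort.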